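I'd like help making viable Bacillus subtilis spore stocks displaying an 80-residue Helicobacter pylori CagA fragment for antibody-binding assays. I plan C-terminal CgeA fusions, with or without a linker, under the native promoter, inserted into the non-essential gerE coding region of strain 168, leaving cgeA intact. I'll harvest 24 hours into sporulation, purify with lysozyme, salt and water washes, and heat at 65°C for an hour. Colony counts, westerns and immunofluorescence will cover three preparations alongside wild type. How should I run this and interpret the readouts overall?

My first thought is that the added peptide could disturb coat assembly. But CgeA sits in the outermost crust, the native copy remains, and 80 residues is a modest passenger, so I would expect little effect on resistance or germination.

The insertion site worries me much more. Although gerE is dispensable for growth, it encodes the late mother-cell regulator that works with sigma K to switch on many coat genes, including cgeA. Disrupting it would largely silence both the fusion and native CgeA. It also produces spores with defective coats that are lysozyme-sensitive and germinate poorly, so my purification would damage or destroy much of the harvest.

As planned, I would expect low recovery and colony counts, with little or no fusion by western or immunofluorescence, with or without the linker. Wild type would look fine, tempting me to blame CagA for a defect caused by losing GerE. Gentler washing would not restore expression.

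I would therefore move both constructs to amyE, confirm integration by PCR and loss of starch hydrolysis, and keep gerE intact, adding an empty-insertion control. I would check for free, phase-bright spores at 24 hours, extending incubation if needed, and count colonies before and after lysozyme and heating. Near-wild-type survival would indicate sound stocks. An anti-CagA band at roughly 23–24 kDa would show incorporation, and staining of unpermeabilised spores above wild-type and secondary-only backgrounds would show accessibility. I would then choose whichever fusion gives the stronger surface signal at equal spore numbers.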